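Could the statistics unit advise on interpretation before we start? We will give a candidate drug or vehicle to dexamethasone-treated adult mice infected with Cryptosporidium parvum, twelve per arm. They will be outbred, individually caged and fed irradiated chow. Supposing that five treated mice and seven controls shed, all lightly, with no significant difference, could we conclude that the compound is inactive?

Your design makes each subject a separate unit by giving it a different life from one in company. That can change the untreated response, and when the untreated response is near the floor, effective and useless treatments look much alike.

Seven lightly shedding controls out of twelve is about what individual caging predicts here. Your result would be inconclusive, and calling it negative might discard a good compound.

Housing these mice alone can markedly weaken infection, for reasons still unknown. On limited evidence, expect just under 60% to shed instead of about 95%, with counts many times lower. We recommend cages of four, randomized whole, with marked mice removed for only about ten minutes to collect pellets. Pilot that housing to estimate shedding and variance, then let us calculate the number of cages, allowing for correlation between cagemates. Interpret efficacy only once controls reach the planned frequency and intensity.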